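At a glance, I'd take a doubled ratio of phosphorylated to total AKT to mean twice as much phosphorylated kinase. But many hours with an ATP-competitive inhibitor can lower total AKT, by an unknown route, and losing half would give the same number. What I take from this is that calling something a reference doesn't exempt it from the protocol.

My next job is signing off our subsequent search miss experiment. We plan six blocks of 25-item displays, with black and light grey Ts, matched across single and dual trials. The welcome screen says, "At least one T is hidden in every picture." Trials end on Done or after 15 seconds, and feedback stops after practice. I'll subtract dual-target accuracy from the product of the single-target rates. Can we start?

That product is my total AKT, so I should ask what in the protocol acts on it. The welcome screen does. Anyone still empty-handed knows there is more to find and presses on, while anyone with a T can reasonably leave. Detection of lone faint targets goes up, by very roughly ten points, and finding both stays much the same. My reference rises where AKT falls, but since I'm subtracting from it, I also get an overestimate.

On a blot I could switch to actin. Here I need this particular baseline, so I must stop inflating it with a promised target. The screen will read, "Pictures may contain zero, one or two Ts." I'll remove guarantees from the spoken briefing too, add empty pictures, and make sure that Done needs no prior click. We can start once a pilot shows people willing to quit with nothing, their lone-target misses lasting about as long as their hits.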